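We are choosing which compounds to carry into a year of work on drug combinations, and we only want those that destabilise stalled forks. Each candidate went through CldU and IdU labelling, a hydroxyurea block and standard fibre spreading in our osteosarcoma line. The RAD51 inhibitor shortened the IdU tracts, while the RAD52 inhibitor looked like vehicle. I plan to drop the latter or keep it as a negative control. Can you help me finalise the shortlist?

Retest the RAD52 inhibitor before assigning it either role. Degradation may have spared one labelled strand, which would still stain along its whole length.

After stalling, permeabilise the cells with 0.5% Triton X-100, wash, and apply 20 U/mL S1 nuclease in zinc-containing S1 buffer, pH 4.6, for 30 minutes at 37°C. This removes the unpaired strand before spreading. Include buffer-only and 50 µM mirin arms.

Shortlist the compound if S1 reveals shortening relative to digested vehicle, mirin prevents it, and non-denaturing IdU staining confirms exposed nascent DNA, since S1 also cuts gaps.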